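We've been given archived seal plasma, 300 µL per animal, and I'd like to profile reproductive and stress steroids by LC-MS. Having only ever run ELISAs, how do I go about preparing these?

I would use liquid-liquid extraction with methyl tert-butyl ether (MTBE) on 100 µL, leaving enough for a repeat. It suits cortisol, cortisone, corticosterone, progesterone, 17-hydroxyprogesterone, androstenedione and testosterone. Agree the list with your LC-MS facility first, and practice on spare seal plasma.

Thaw on ice, mix and spin briefly. Put 100 µL in a glass tube with 10 µL of isotope-labeled internal standards, ideally one per steroid near its expected concentration, and wait 15 minutes. These correct for extraction losses and signal suppression.

Add 100 µL of water and 1 mL of MTBE in a fume hood, vortex for 5 minutes and spin at 2,000 g for 5 minutes. Collect the upper layer, repeat the extraction and dry the combined extracts under nitrogen at 35 to 40 °C. Freezing the lower layer on dry ice lets you simply pour the ether off. Redissolve in 60 µL of 50% methanol, spin and transfer to vial inserts. Use LC-MS grade solvents and avoid ELISA buffers, whose additives interfere.

Start with 10 µL injections on a C18 or biphenyl column and a triple quadrupole in positive mode. Extract blanks, six to eight calibrators in charcoal-stripped plasma and pooled QCs with each randomized batch. A range of 0.05 to 100 ng/mL suits most of these steroids, but seal cortisol can reach hundreds of ng/mL or more, so extend that curve.

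Seal plasma can be very fatty, especially during lactation. If extracts are oily or internal standards are weak, redissolve in 80% methanol, wash with hexane and dry again, checking progesterone recovery. Supported liquid extraction plates are easier for large numbers. Estradiol usually needs dansyl derivatization or a sensitive negative-mode method, while sulfated steroids need solid-phase extraction, so decide on those before thawing.

Ask for storage, freeze-thaw and capture records, since handling strongly affects cortisol. Expect some values below published ELISA results, because antibodies also detect related steroids.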